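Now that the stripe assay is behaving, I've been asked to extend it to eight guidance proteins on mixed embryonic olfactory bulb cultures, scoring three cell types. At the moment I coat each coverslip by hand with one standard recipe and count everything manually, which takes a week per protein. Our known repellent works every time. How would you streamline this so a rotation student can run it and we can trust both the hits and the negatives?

Automate the counting and verify each protein's coating and dose, because your repellent's recipe may not suit the others.

1. Confirm that each protein binds in stripes by staining it or its tag. Cluster Fc fusions where needed.
2. Coat in batches at roughly 3, 10 and 50 µg/mL, with duplicate coverslips in multiwell plates. A dose that repels one cell type can be too low to trap another, though thresholds vary by protein.
3. Include your repellent and control protein stripes matched to each dose in every batch.
4. Stain the cell types together if channels allow, and use CellProfiler or Fiji to find lanes in each field and score each type separately. Validate against blind manual counts.
5. Use three independent cultures, aiming for 100 cells per type per condition.

Have the student reproduce your repellent result first. Retest hits with fresh protein, and trust negatives only when the coated protein works on known responsive cells and that cell type stays evenly distributed at the top dose too.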